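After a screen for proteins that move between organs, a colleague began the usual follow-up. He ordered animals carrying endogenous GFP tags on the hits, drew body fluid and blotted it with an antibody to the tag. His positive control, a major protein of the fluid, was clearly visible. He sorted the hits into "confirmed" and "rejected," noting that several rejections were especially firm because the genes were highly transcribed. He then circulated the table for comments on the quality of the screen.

The "rejected" column is unsupported until he knows how many true circulating proteins would land in it. It could be half or more, because tagging can disrupt folding and export, processing can cut off GFP, and scarce fusions disappear into background. Few measurements underlie that figure, and a single plentiful control cannot supply a better one.

The remedy is a reference panel of at least five independently established circulating proteins, tagged like the hits and covering their range of abundance, size and processing. More is better. He should process panel and hits identically, alongside an untagged line and an intracellular GFP line.

One rule then applies throughout. A reproducible band of the expected fusion size counts if the untagged line lacks it and it exceeds the leakage seen with intracellular GFP. All other outcomes become "not detected, inconclusive."

Every panel member belongs in the denominator, visible or otherwise. Detecting k of n gives sensitivity s = k/n and a false-negative rate of 1 − s. He should quote s with its 95% Wilson interval, [k + 1.92 ± 1.96√(k(n − k)/n + 0.96)]/(n + 3.84). A wholly blank panel calls for troubleshooting before any interpretation.

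The screen should be judged against N × s, the detections expected if all N hits circulate. Matching that number is consistent with a sound screen but proves nothing about an individual blank. A large shortfall suggests that some hits are false or that the panel is easier to see. Blanks gain weight when nearly all of a well-matched panel appears.

The remark about firm rejections should go, since plentiful RNA does not ensure an intact, secreted fusion. He can test for a relationship by comparing transcript levels between detected and undetected lines with a Mann–Whitney test. Valuable unresolved hits deserve enrichment or tagged overexpression in their source tissue, with overexpression establishing only that entry into circulation is possible.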